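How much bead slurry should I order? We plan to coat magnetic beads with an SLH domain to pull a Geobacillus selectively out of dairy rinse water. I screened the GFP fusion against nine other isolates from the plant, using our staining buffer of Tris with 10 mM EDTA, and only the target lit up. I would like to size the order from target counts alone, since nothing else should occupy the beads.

Hold the order, because those nine isolates are unresolved. EDTA strips lipopolysaccharide and disrupts S-layers, so cells that were dark in your screen might bind your beads in rinse water. Restain every isolate side by side with and without EDTA, including the Gram-negatives and your target. Any other isolate that labels untreated, above a tag-only control, is a potential competitor. Your target must label untreated too. Nobody knows how often EDTA hides binders, so check yours. Then size the order for everything that binds, remembering that extra beads cannot restore selectivity.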